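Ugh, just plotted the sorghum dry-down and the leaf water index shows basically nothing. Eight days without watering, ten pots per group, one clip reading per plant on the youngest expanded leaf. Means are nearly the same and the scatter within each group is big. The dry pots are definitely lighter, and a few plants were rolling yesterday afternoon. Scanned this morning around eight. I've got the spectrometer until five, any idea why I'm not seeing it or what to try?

My best bet is the time of day. Droughted sorghum can largely rehydrate overnight, and afternoon rolling in only a few plants suggests the stress is just starting. Keep the dry pots unwatered and rescan between about one and three. Here's what I'd do, with the likeliest problems first.

1. Catch them while they're stressed. Alternate dry and control plants, note which are rolling, and flatten those leaves gently in the clip. If the groups separate now, it was probably timing.

2. Cut the placement noise. Average four or five spots at mid-blade, filling the window and avoiding the midrib, which can easily swamp a small difference. Use the black backing, keep each clamp brief, warm up for 30 minutes and take a white reference every 10 to 15. If reclipping one leaf gives as much scatter as you saw between plants, this is a big part of it. Stick to the upper face too. In wheat the underside can read wetter on 1600 nm indices, and flipping a few leaves will show whether your sorghum does the same.

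3. Allow for uneven drying. Weigh every pot and plot the index against weight lost, since bigger plants dry their pots sooner. Scan an older green leaf too, as the youngest tend to stay hydrated longest.

4. Try a more sensitive index. The 970 nm feature is weak in single leaves, so if your range allows, use 1600 over 820 nm, which rises with drying. You can try that on this morning's files now.

The deciding check is to cut a piece of each scanned leaf straight after the afternoon reading, bag it, and record its fresh weight and area. Soak it overnight in the fridge, blot and reweigh, then dry it at 70 °C for 48 hours. That gives you relative water content and water per area, which is what the index mostly tracks.

If those match between groups, the index is right. Sorghum holds its leaf water well by closing its stomata, so book another afternoon in three to five days, when most dry plants are rolling.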